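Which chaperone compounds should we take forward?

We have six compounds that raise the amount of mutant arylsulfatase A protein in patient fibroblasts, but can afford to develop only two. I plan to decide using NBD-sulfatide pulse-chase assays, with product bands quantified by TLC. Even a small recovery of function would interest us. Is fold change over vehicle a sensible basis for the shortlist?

**Accepted answer:** The customary assay uses albumin loading and cell extracts, which delivers little substrate and misses most of the product. Your fold changes could end up being ratios of bands barely above background.

Fix delivery first. Sulfatide, like DNA, is an anion that a cationic transfection reagent can carry. Mix 1.5 µL FuGENE HD with 5 nmol NBD-sulfatide predissolved in 1.5 µL methanol, and add this to one subconfluent 35 mm dish in phenol red-free medium. Don't assume other reagents are equivalent. Uptake can reach three to four times that with albumin, although this factor is unconfirmed for fibroblasts. Pilot both carriers, checking viability and cellular label per milligram of protein, and settle serum content, complexing time and reagent ratio there.

Next, collect the right fraction. Pulse for 6 hours at 37 °C, wash, chase for 18 hours, and harvest the medium, where the products accumulate. Extract it on conditioned C18 (4 mM HCl wash, 1:1 chloroform/methanol elution) for TLC. Shortlist compounds by released product above vehicle, confirming that galactosylceramide appears.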